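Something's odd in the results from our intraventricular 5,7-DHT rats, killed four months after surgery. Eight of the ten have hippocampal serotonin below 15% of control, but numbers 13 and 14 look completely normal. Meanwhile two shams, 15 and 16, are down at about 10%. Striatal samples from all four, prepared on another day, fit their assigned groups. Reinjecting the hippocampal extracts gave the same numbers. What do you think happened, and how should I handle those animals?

Most likely the hippocampal samples from 13 and 14 were swapped with 15 and 16 during dissection or extraction. Two consecutive pairs have exactly each other's expected values, while the separately prepared striata show that the rats got their assigned treatments. Failed lesions or regrowth couldn't explain 90% depletion in shams, and reinjection only shows that the error was already in the vials.

Check tube labels, rack order and recorded tissue weights against that day's preparation sheet. If you have the other hippocampus or leftover tissue, extract it afresh, blind, with one undisputed sample from each group. Values that fit the assigned groups would confirm the mix-up. If they stay reversed, the tissue may have been mislabeled at dissection. In outbred rats, genotyping the pellets against known tissue could settle that, if it's worth the effort.

Keep all four animals in the behavioral analysis, since the striatal results independently support their assignments. Use the new hippocampal values if you get them, and relabel the originals only with independent evidence of the swap. Otherwise, treat those four measurements as missing, report why, and show whether including them as labeled changes your conclusion.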